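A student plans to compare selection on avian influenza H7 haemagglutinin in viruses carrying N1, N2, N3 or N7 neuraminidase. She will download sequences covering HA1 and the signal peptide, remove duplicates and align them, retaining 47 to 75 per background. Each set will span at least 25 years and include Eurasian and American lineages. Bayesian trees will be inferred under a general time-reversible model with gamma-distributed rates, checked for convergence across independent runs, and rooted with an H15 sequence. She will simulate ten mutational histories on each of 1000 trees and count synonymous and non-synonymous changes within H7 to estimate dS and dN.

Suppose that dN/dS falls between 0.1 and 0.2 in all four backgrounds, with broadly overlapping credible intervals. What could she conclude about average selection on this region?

Let's ask whether repeated substitutions could hide synonymous changes. At roughly 0.004 substitutions per site per year, branches spanning a few years carry few repeat hits, even at third positions. With 47 to 75 sequences, most branches should be short. The Eurasian–American split is deeper and may be undercounted, but it supplies only part of the total, and model-based histories allow for multiple hits. Missing synonymous changes would also inflate dN/dS, so correction would strengthen the evidence for constraint. To approach neutrality we would need an opposite error of five- to tenfold.

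Could the preparatory steps do anything unintended? H15 adds the longest, most saturated branch, but we count only within H7. Removing duplicates discards sequences that contribute essentially no changes. The signal peptide may be less constrained, but at about 5% of codons it shifts the average only modestly.

She can conclude that this region is, on average, under strong purifying selection in all four backgrounds, with non-synonymous changes accumulating at about 10 to 20% of the synonymous rate per site. There is no detectable difference between neuraminidase backgrounds, although modest differences and positive selection at a few sites remain compatible with that average.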